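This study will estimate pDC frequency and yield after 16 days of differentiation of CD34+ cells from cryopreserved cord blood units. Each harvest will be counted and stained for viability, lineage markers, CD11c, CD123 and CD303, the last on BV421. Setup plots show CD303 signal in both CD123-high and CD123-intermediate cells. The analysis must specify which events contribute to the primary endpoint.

The endpoint will count live, lineage-negative, CD11c-negative, CD123-high cells that retain CD303 under validated blocking. Intermediate cells can stain nonspecifically, probably through CD64, inflating estimates severalfold. Fluorescence-minus-one controls cannot detect such binding, and resistance to one conventional blocker does not establish specificity.

Because published support is narrow, blocking will be validated locally. Aliquots will receive no blocker, the routine blocker, purified human IgG, TruStain FcX, or IgG with FcX, which is expected to remove nearly all false signal. Starting volumes will be 2.5 µL per blocker in 50 µL total, with IgG titrated. Staining will follow 15 minutes at room temperature, with no intervening wash.

CD303 intensity and positivity will be assessed separately in each CD123 subset. The condition that minimizes intermediate staining while preserving CD123-high staining will be applied to every unit. Intermediate cells losing signal will be reported as CD303-negative. Persistent signal will require CLEC4C mRNA confirmation in sorted subsets.

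Yield will equal the pDC fraction of live cells multiplied by the viable cell count.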